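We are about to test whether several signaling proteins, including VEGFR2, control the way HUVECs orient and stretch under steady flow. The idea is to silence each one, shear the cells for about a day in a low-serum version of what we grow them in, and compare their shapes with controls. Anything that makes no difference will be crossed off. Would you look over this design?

Cross nothing off until you have tried both M199 and EBM-2. VEGFR2 silencing impairs alignment and elongation in M199, supplemented or not, yet spares both in EBM-2 with 2% serum, where shear nevertheless phosphorylates the receptor. Using one base could cost you a real hit.

Run controls and knockdowns in each, matching donor, serum at 2% and shear at 15 dyn/cm². Switch media four hours beforehand. Include Tie-2 knockdown, which suppresses both responses in either. Then test the interaction between medium and knockdown, since this effect is not yet widely confirmed.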